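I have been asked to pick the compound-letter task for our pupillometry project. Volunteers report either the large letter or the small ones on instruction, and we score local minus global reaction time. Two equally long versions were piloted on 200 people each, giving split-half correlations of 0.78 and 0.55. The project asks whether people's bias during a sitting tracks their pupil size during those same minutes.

A hasty rejection of both versions for poor retest prospects would answer the wrong question. Split-halves mislead when a score must represent someone across days. Instructed-level bias can be consistent today yet retest at only 0.3-0.4, while undirected matching may reach 0.7, probably because passing states affect the instructed task more.

Our pupil and bias measurements cover the same minutes, though, and that momentary bias is what we want. Consistency within the sitting is the relevant criterion. Correcting each split-half h with 2h/(1+h) gives 0.88 and 0.71. I will use the first version.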